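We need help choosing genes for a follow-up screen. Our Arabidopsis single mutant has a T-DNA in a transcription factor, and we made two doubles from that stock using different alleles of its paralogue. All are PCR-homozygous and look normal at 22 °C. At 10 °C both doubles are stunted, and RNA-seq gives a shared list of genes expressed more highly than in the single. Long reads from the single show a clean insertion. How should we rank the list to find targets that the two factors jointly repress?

First establish that the doubles have the same DNA around the shared insertion as the single. A homozygous stock can contain several structures that genotype identically. If your crosses picked up an adjacent duplication, extra gene copies and their downstream effects could fill your list. Agreement between the doubles does not exclude this, since both could have inherited it, and normal growth at 22 °C does not either.

1. Identify the parent of each line, and sow the seed generation used for RNA-seq.
2. Obtain long reads from both doubles, and from the single if its sequence came from another batch. Assemble each locus separately.
3. Plot windowed depth divided by the genome-wide median over several hundred kilobases on both sides. Values near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. This is the crucial check, because a long duplication can leave normal-looking flanks. Resolve its ends and orientation with split reads.
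4. Plot expression changes by chromosome position. A raised block beside the insertion supports a dosage effect, though it cannot identify the gene responsible for stunting.
5. Screen individuals from all lines and the stock for any variant by breakpoint PCR, and test cosegregation with stunting. Sampling n random plants finds a type at frequency p with probability 1 − (1 − p)^n.
6. Grow the stock at 10 °C and look for distinct size classes.
7. Rebuild the double with an independent allele of the shared factor.

If the structures match, rank by effect size, consistency and binding evidence while the new cross proceeds. If they differ, repeat the RNA-seq with structurally matched lines, since dropping the duplicated genes leaves their downstream effects in the list. The frequency of this problem is not established, and your lines may well pass.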